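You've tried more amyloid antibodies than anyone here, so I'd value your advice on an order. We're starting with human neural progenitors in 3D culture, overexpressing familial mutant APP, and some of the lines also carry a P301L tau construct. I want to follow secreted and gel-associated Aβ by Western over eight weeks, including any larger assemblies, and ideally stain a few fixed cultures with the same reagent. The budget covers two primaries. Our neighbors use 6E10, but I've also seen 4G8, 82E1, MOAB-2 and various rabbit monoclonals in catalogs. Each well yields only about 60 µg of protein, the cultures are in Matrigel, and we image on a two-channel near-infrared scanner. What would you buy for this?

I'd buy mouse 82E1 and a rabbit monoclonal against the APP C-terminus, such as Y188. 82E1 recognizes the free N-terminus of Aβ, works for blotting and staining, and ignores full-length APP and sAPPα, which will be abundant in your cultures. It does detect C99, which can pass for a trimer, but Y188 identifies that in your second channel. Put 82E1 at 800 nm and Y188 at 680 nm, and pair them for staining too.

6E10 is dependable and worth borrowing for confirmation, but sAPPα would complicate your search for larger assemblies. 4G8 also sees APP and p3. MOAB-2 is a good choice if staining becomes the priority, since it avoids APP, and rabbit D54D2 is useful for costaining with mouse tau antibodies. Check your construct first: Swedish and London mutations are fine, but 82E1 misses N-terminally truncated Aβ.

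Use 10 to 20% Tris-tricine gels and 0.2 µm nitrocellulose, and boil the membrane in PBS for five minutes before blocking. Start with 82E1 at about 1 µg/ml and Y188 at 1:2,000, alongside a synthetic Aβ dilution series. Secreted Aβ will probably need immunoprecipitation from about 1 ml of medium, collected at a fixed interval after feeding. If early samples remain too faint, use ECL or an ELISA.

For gel-associated material, extract the whole culture sequentially in TBS, detergent and formic acid, because recovering the cells first can discard deposits. Pool two or three wells for the pilot. Matrigel contributes to protein readings, so load equal fractions of a well and normalize to a cellular measure, such as a borrowed tubulin antibody.

Include cell-free Matrigel, parental cells and a BACE inhibitor control. Before calling a larger band Aβ, check that it falls with sustained inhibition and, ideally, elutes as a large species on size exclusion, since SDS can both create and disrupt oligomers. If you borrow 6E10 and see a band near 55 kDa in the P301L lines, run cells with the tau construct but no APP construct, since 6E10 may cross-react with overexpressed tau, though that is unconfirmed and may not apply in culture.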